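About half the manganese supplied to hydroponic lettuce can end up in neither plants nor solution, possibly through precipitation or microbial oxidation. A grower who calls everything that leaves the water "uptake" greatly exaggerates what the crop absorbed.

Fluorescent DNase I, a stain for unpolymerized actin, also binds filament ends and mitochondria. Washing soluble actin out of sister cells reveals how much staining belongs to these other sites. Both totals bear the name of just one contributor.

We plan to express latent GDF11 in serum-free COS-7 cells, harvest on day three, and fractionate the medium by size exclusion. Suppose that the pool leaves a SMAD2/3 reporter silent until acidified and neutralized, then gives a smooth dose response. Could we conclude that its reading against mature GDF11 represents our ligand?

This total could also have several contributors, and assigning it to one would overstate that one. The reporter, like the stain, recognizes more than its target. Acid can elicit activity from mock-purified HEK293T medium, perhaps from latent TGFβ, and COS-7 might behave likewise. We could conclude only that acid generates activity. Unlike soluble actin, our target is best removed by blocking it.

1. Purify empty-vector medium identically. Hold both pools at pH 2.5 for one hour, then neutralize.
2. Assay non-saturating dilutions with and without 100 nM GASP1, which selectively blocks GDF8 and GDF11.
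3. Convert to GDF11 equivalents, subtract, and report only the blocked activity. The remainder should resemble the mock.
4. Confirm without acid on reporter cells expressing the activating protease TLL2.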